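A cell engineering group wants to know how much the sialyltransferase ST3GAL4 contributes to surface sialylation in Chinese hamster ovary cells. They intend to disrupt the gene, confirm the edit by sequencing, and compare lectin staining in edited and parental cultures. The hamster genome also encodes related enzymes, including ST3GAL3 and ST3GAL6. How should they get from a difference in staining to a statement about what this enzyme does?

Staining reflects the enzymes that cells actually make. Let E be the set of family members expressed in the parent, T the target, and S the staining. If nothing else changes, the experiment measures:

Difference = S(E) − S(E without T).

If T was never in E, the terms are identical, and the difference is zero however capable the enzyme is. If a relative is missing from E, the second term describes cells lacking two members. Sequencing the edit reveals neither case.

Such gaps occur in human cultures: wild-type HAP1 can lack FASTKD2, although findings vary between laboratories. In these hamster cells it is a risk, so E must be measured.

Run RT-PCR and immunoblots for the target and its relatives before editing, with expressing cells to prove each assay works. The formula also assumes the remaining enzymes hold steady, so blot the clones too, confirming any shift by rescue or an independent clone.

If the family is complete and it and related machinery stay unchanged, assign the difference to ST3GAL4. Otherwise, switch stocks or restrict the claim to the measured background.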